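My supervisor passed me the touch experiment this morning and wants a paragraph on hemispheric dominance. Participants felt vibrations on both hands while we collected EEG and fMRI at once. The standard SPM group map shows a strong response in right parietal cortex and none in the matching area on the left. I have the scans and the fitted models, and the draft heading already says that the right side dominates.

Check the masks and mean images before writing anything about dominance. I cannot assume that left parietal cortex was analysed. The EEG gear, most likely its cables, can dim tissue below SPM's default limit, 80% of global mean intensity, and one dim participant deletes it from the group test. I'll put each person's mask and the group's over the anatomy and match gaps to dark patches. Where signal survives, I can lower the intensity cutoff, add an explicit brain mask, refit and verify coverage. Where none survives, I'll write "not assessable".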